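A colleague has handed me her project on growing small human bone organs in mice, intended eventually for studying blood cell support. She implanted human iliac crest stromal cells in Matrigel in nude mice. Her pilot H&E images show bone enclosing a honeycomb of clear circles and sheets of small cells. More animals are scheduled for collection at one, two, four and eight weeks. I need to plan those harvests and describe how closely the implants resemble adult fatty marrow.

I must test whether those circles are adipocytes, which means reserving tissue for freezing before anything goes into wax. Paraffin processing empties real fat cells, and Matrigel pockets can look equally empty even at my last harvest. Counting the honeycomb could give me a substantial fat content for an implant that has none.

I'll put Oil Red O on the cryosections and stain for perilipin, which I can also do on her pilot blocks. Known fatty tissue will go through the same handling. A circle with a perilipin border, backed by lipid staining, is an adipocyte. If both tests are negative and the controls work, I'll call it a non-adipocytic space, probably matrix. Untested circles stay unidentified. The evidence for gel is narrow and indirect, and ossicles can make true fat, so my own stains must settle this. Finding none would not prove these cells incapable of making it.

Next come the small cells, which might have arrived as inflammation. With host femur beside them, I'll search for erythroid, granulocytic and lymphoid precursors, megakaryocytes and sinusoids carrying red cells. Endomucin in vessels and CXCL12 in stroma would strengthen the case.

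I'll keep fresh tissue for flow cytometry too, gating lineage-negative, Sca-1-positive, c-Kit-positive cells and using CD34 and CD16/32 to resolve myeloid and erythroid progenitors. Late on, the first population may be only around one cell in a thousand, so I need plenty of events. Across harvests, early neutrophils and macrophages should recede while progenitors remain.

Once the tissues are identified, I'll establish whose they are. I'll pair a human-specific marker with osteopontin for bone, with perilipin for any fat, and with collagen II in the first two weeks, before bone replaces any cartilage. Mouse-specific CD45 will mark host blood cells.

If everything fits, I can write "marrow-like." Claiming a working stem cell niche would take long-term reconstitution assays.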